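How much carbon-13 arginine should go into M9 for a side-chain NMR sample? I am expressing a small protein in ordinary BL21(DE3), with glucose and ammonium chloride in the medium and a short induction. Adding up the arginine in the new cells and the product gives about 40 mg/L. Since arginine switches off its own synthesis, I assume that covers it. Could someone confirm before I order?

**Best answer:** Order enough for 80 mg/L of free arginine, or 100–120 mg/L for margin. Despite feedback inhibition, and even with glucose and ammonium available, a biomass budget comes out about twofold too low. Incorporation follows an S-shaped curve: it stays low up to roughly 40 mg/L and passes 85% at around 80–120 mg/L. Half the dose therefore gives much less than half the signal. If money is tight, grow less culture at the full concentration. Results vary between labs, so first check a small batch by HSQC against unlabeled protein.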